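A method that can't resolve a group will report it as one individual. I met this twice in today's reading. A circular DNA clone can carry two unrelated inserts separated by two identical vector copies. Short-read assembly collapses the copies, so the clone passes for a single insert, and genes from different sources appear linked.

Then there is Candida yeast without Cht3, an enzyme that cuts daughter cells free. In rich broth the cells stay in bunches, and a cytometer logs each bunch as one unusually bright cell. Both cases yield too few units, with too much credited to each.

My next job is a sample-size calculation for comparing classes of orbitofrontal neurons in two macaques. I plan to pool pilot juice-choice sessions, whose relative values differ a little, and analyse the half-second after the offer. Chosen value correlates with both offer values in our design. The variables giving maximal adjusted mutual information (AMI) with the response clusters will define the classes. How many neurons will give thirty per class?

I'd be dividing a population by a count of closely spaced groups. If some are fused, the count drops and each group swells. Correlated variables are my look-alike vector copies, and a broad cluster is my bunch of yeast. Drift between sessions probably helps neighbouring clusters merge, while AMI's chance correction can reject even a real addition. I'd overestimate each class's share and record too few neurons.

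I have no equivalent of a microscope here, so I need a second analysis. The AMI maximum is conservative, perhaps two variables where there is support for four, but that rests on little evidence and I can't simply double it. I'll choose the number by regression, admitting variables while each explains at least another 5% of responses. Then I'll take AMI's best subset of that size and scale the recording to put thirty neurons in its rarest class.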